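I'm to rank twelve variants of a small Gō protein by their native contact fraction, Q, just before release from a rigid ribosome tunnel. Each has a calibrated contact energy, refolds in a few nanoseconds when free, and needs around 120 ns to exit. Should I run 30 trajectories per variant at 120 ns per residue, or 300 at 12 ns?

Both intervals exceed the folding time, but the shorter may feed a cramped space faster than its contents can move on. That tends to compress whatever is inside, and averaging can't undo a systematic squeeze.

At 12 ns, ten residues would enter during one escape time. Q could come out high, and I might rank the variants, very precisely, by how they pack under compression.

Hurried growth can add native contacts in the tunnel, probably because the chain can't diffuse away in time. I have to budget for that journey as well as for folding, even in variants that fold after release.

I'll take 120 ns. Escape time is only a rough guide, so first I'll run 30 trajectories of one variant at 1,200 ns and compare mean Q at each length. If 120 ns gives higher values beyond the uncertainty, I'll slow the screen and test again.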